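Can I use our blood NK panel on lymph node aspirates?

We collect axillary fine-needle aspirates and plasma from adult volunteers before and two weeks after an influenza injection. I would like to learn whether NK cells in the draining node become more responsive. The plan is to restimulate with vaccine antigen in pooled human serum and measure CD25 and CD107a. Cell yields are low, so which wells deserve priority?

Give priority to IFN-γ wells. In blood, your proposed markers hardly shift with vaccination when the serum stays the same, because adult pools contain enough influenza antibody to induce them already. CD25 is especially misleading, as it tracks IgG and type I interferon with no measurable reliance on IL-2.

Prepare one serum lot in two forms, whole and protein G-depleted, and confirm removal by ELISA. Each aspirate then needs four 18-hour wells: either serum at 10%, with or without antigen. After background subtraction, the IFN-γ change between visits in the same serum is your cellular estimate. Sort volunteers by cytomegalovirus status, expecting less from seropositive ones.

To conserve aspirates, address antibodies with baseline blood cells, if available. Expose the same cells to antigen with each volunteer's two plasmas and score CD107a, without pooling vaccine types. Intramuscular immunization can lift it, but evidence on the direction conflicts.

Even blood results differ among groups, and nodes may behave differently. Pilot whether IgG removal lowers CD25 and CD107a, and whether IL-2 blockade lowers IFN-γ.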